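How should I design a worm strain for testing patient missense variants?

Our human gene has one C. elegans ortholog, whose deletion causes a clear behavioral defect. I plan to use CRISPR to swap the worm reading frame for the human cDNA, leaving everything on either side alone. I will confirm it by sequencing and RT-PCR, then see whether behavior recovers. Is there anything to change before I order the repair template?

Yes, change the layout. A human cDNA between the worm gene's own promoter and 3′ UTR can be correctly inserted and transcribed yet behave like a deletion, even when the protein can substitute at single copy. Both your checks would pass, and you might wrongly conclude that function is not conserved.

Start from the arrangement that works for PTEN at daf-18: native promoter, GFP::T2A, in-frame human cDNA with its stop codon, and unc-54 3′ UTR. Follow it with a loxP-flanked cassette carrying neomycin resistance and pharyngeal GFP, and leave that in. Copy everything, because the evidence covers one gene and the decisive part is unknown.

Cut just after the start codon, using roughly 500 bp arms flanking the worm reading frame. Make a matched null by omitting the cDNA. Before building variants, confirm that the reference sequence rescues, testing it beside wild type and null on the same day. If it fails, overexpress it from an array in the relevant tissue, where rescue would point to an expression problem. Avoid this layout if native 3′ UTR regulation is essential.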